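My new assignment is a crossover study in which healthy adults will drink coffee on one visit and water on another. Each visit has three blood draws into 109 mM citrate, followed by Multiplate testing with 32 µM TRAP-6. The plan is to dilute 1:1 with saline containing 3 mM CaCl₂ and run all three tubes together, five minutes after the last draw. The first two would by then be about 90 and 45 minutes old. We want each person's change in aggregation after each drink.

Each person serves as their own control, but the tubes differ in age. With calcium diluent, five-minute citrated blood gives about 30% less TRAP aggregation than it does at 30 minutes. My last sample would show a drop after either drink, and any coffee effect would be measured on top of that artifact.

I would have expected calcium to help at any age, since citrate chelates it. It does give about 20 units more than plain saline from 30 minutes on, yet it gives about 20 less at five. The saline response has no such early dip. I have no firm explanation for this, and the course between five and 30 minutes is uncharted, so a 15-minute compromise won't do.

My first choice would be hirudin with plain saline, for the highest responses and only about a 10% early dip. That would mean EDTA tubes for counts, because of clumping, and no mixing with citrate results.

With our citrate stock, I need to do the following.

1. I will start a timer at every draw and run each tube at 45 minutes, within the 30 to 120 minute window.
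2. I will mix equal volumes of blood and warmed 154 mM NaCl with 3 mM CaCl₂, then stimulate with 32 µM TRAP-6.
3. I will keep that timing on both visits and calculate changes from each visit's baseline.

If we were forced to test at five minutes, I would run every tube that way in plain saline, with its own reference range. Early handling could be part of the effect, so I would first split a tube from each of five or six donors and try both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. Calcium winning both times would mean keeping it.

Waiting costs us only 40 extra minutes per visit, so I am choosing calcium at 45 minutes for every draw.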